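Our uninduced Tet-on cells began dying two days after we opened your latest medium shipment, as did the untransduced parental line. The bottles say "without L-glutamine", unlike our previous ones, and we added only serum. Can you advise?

The most likely cause is glutamine starvation. This formulation needs glutamine added, and serum supplies too little for most lines. Because the parental cells are dying too, the Tet-on construct is unlikely to be involved.

Please add L-glutamine to match your previous medium, usually 2 mM for RPMI or MEM and 4 mM for DMEM. That is about 5 or 10 mL of 200 mM stock per 500 mL bottle. A stable alanyl-glutamine supplement works at the same concentration. Store medium containing ordinary glutamine at 4°C and use it within about a month.

Replace the medium on the cultures today, and leave out selection antibiotics until they recover. Growth should resume within two or three days. If most cells have died, thaw a fresh vial into supplemented medium. Either way, allow a couple of passages before inducing, as stressed cells can respond inconsistently.

To confirm the cause, split parental cells into the new medium with and without glutamine, plus the old medium if you have any, using the same serum throughout. Compare the labels for glucose, pyruvate and bicarbonate as well.

If glutamine does not restore growth, set those bottles aside, check for contamination and send us the product and lot numbers so that we can investigate. Please also send your order number if you requested medium containing glutamine.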